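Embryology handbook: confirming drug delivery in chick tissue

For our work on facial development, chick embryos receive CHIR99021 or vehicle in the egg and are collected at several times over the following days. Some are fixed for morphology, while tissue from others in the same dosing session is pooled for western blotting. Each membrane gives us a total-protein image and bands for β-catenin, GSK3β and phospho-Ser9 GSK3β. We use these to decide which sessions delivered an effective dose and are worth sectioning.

A hasty reading would discard a session for having weak GSK3β bands, or credit it with extra Ser9 phosphorylation that never occurred. CHIR99021 can decrease the amount of its target in addition to inhibiting it. This happens in SH-SY5Y cells at 10 µM for 24 hours, and it can happen in bird embryo tissue.

1. Pair every sample with vehicle tissue of the same stage and collection time. Development changes protein levels, and GSK3β that falls early may later regain or exceed the control level.

2. Assess loading from the total-protein image, and never require GSK3β to match vehicle. This matters most, because that requirement can reject the very embryos that responded.

3. Quantify the three targets individually as fold change = (treated band/treated lane stain) ÷ (vehicle band/vehicle lane stain). This keeps a change in one target from distorting another.

4. Accept a session when β-catenin is increased and loading is comparable, even if GSK3β is lower. Active GSK3 marks β-catenin for destruction, so inhibition lets it accumulate. If every band fades together, investigate loading, transfer or degradation.

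5. Log phospho-Ser9, but give it no role in acceptance, because the drug does not need it. Show any phospho/total ratio beside its two components. By arithmetic alone, a steady phospho signal over two-thirds as much total protein gives a ratio 1.5 times as high.

6. Derive cutoffs from several independent pilot sessions at our dose and collection times, preferably verified by AXIN2 induction. No universal β-catenin threshold exists, so ours must lie beyond the scatter among vehicle pools.

7. Confirm that the rule accepts verified sessions and rejects comparisons between vehicle pools. This shows that it separates a response from noise.

Neither the mechanism nor the usual size of the GSK3β decrease is established. Count it as supporting evidence only at collection times where our own pilots show it reproducibly.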